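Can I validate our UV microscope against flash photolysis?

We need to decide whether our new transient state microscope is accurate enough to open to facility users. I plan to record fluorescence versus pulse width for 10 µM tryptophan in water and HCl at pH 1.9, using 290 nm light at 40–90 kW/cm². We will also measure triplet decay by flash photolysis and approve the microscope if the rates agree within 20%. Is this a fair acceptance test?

The natural move is to fit a dark-state decay and compare rates, but with that sample you could reject a perfectly good microscope. After a drop in the first 200–300 ns, the pulse-averaged signal goes back up over 0.5–10 µs. Triplet relaxation falls in the same window, and a model that only allows dimming cannot separate them. The brightening is thought, though not proven, to come from excitation shifting tryptophan toward its zwitterion.

Adding 40 mM HEPES reduces it to a negligible level, odd as that buffer sounds at pH 1.9. Sub-millimolar additions won't do the job.

Should your specification demand low buffer, fit ground and excited states for both cation and zwitterion, with lifetimes fixed at 1 and 3 ns respectively. Omit the early drop, fix the triplet rates from independent measurements, and look for structure in the residuals. That only tests consistency, because the rates are now inputs.

You want an independent benchmark, so make one batch with 40 mM HEPES, titrate it to pH 1.9, and run it on both instruments at matched temperature and oxygen content.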